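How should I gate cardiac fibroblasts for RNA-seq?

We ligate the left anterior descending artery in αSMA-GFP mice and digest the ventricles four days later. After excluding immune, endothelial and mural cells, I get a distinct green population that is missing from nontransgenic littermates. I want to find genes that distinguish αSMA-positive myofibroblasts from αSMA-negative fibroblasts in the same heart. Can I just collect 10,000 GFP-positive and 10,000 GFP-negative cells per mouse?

Best answer: Most of your myofibroblasts would land in the negative tube. At day 4, green cells are usually genuine, but expect roughly four in five αSMA-positive cells to lack GFP, probably because the reporter trails the protein. Tighter gates cannot find them. Fix under RNA-preserving conditions and sort with an αSMA antibody, keeping green cells out of the negative group. Alternatively, if later biology suits you, use day 10, when agreement should exceed 90% both ways. The evidence is limited to one line, so first co-stain GFP and αSMA on your chosen day.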